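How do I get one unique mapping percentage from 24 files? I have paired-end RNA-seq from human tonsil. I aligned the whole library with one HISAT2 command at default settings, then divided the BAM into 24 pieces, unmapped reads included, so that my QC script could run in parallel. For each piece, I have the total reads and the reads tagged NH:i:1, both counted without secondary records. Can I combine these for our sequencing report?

Best answer: Sum the unique counts, divide by the summed read totals, and multiply by 100. That gives exactly the percentage in your original BAM.

You would need more care if you had divided the reads before alignment. Separate HISAT2 processes each learn their own splice sites and apparently miss some alternative placements, so some multimapped reads look unique. Your library went through one process, however, and cutting up the finished BAM changes no placement or NH tag. Report the pooled figure as usual, with no extra alignment runs.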